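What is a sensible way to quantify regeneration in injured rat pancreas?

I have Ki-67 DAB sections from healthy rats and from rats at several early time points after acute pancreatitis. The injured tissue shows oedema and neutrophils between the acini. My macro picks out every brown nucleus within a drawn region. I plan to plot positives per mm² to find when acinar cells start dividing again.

Before plotting, zoom in on cells with lobed nuclei and see whether the macro has selected them. Neutrophils can take on weak nonspecific DAB, and where few resident cells are cycling, their arrival could resemble early regeneration. Expressing the count per mm² does nothing to exclude them.

If they are being selected, record each nucleus's mean central DAB value and convert it with OD = log10(255/value). Take roughly 0.56 as a first lower limit for strong staining. Refine it in your most inflamed tissue until it separates neutrophils from unmistakably labelled acinar nuclei. Then plot strong nuclei divided by acinar area, excluding oedematous spaces. Show the weaker classes alongside, since they include some real proliferation, and see whether the timing holds without heavily infiltrated sections. If neutrophils are blank, this restriction gains you little.

The approach comes from dog mast cell tumours and needs validating in pancreas. Reactive stromal cells can also express Ki-67, so compare with manual acinar counts and, ideally, double label for Ki-67 and amylase.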